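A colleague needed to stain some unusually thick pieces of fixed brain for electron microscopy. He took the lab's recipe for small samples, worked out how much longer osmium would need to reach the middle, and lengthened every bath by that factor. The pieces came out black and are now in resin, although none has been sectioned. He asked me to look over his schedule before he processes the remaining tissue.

The ferrocyanide step should not automatically inherit osmium's square-law scaling. This bath can remove osmium, surface first, and very long exposure at room temperature can disintegrate tissue. Brief baths, though, can leave thick pieces unevenly stained. Safe limits vary between labs, although 17–22 hours at room temperature, with further osmium afterwards, can suit 2 mm brain blocks. He should adopt a matching validated protocol in its entirety, or try durations from 90 minutes to 24 hours with everything else unchanged. Electron micrographs of edge and core will identify the shortest adequate bath.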